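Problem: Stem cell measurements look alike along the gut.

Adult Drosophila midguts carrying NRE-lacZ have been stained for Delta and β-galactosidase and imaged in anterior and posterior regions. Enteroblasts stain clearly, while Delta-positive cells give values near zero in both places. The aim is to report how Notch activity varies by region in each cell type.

Intestinal stem cells have low baseline Notch activity that NRE-lacZ, also called Su(H)GBE-lacZ, fails to detect. Your regional comparison is therefore largely a comparison of backgrounds, which longer exposures are unlikely to rescue.

To fix this, repeat the staining with E(spl)mβ-lacZ. It generally gives a faint stem cell signal alongside a much stronger enteroblast signal. Assign identities with Delta and esg-driven GFP. Take each cell's mean within an eroded three-dimensional mask, subtract the median of reporter-free cells of the same type and region, and plot the values without a positivity cutoff.

To verify the fix, express Notch RNAi using esg-Gal4 and temperature-sensitive Gal80, shifting adults from 18°C to 29°C for up to a week. Match controls for temperature and reporter dosage. The faint signal should disappear into background. Because knockdown also eliminates bright enteroblasts, look for signal in normal stem cells that have no bright neighbour.

Support for the reporter is qualitative, so run these checks in each region before interpreting a difference.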